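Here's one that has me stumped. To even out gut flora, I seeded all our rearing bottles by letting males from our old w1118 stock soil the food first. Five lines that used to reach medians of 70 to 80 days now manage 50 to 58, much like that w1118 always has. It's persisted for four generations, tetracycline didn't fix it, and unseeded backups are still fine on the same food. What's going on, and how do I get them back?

You have most likely passed on a faecally transmitted virus from the w1118 stock. That fits the persistence, the tetracycline failure and the healthy backups. Nora virus and Drosophila A virus are the main suspects, followed by Drosophila C virus. Tetracycline-resistant bacteria or a gut parasite such as microsporidia are less likely.

1. Protect the backups now. Keep them separately, handle them first, and clean pads and brushes with bleach, since ethanol is unreliable against these viruses.
2. Run RT-qPCR for all three viruses on pools of about ten flies from the donor, seeded lines and backups. Use flies at least three weeks old, when Nora is easier to detect. Look for a virus shared by the first two and absent or scarce in the backups.
3. Replace the seeded lines from backups that test clean, which is your quickest fix.
4. For anything irreplaceable, dechorionate embryos in 2.5 to 3% sodium hypochlorite for two to three minutes, rinse well and move them to fresh food. Start several sublines, retest for two generations and confirm that lifespan recovers.
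5. If the PCRs are negative, feed clean flies donor homogenate passed through a 0.22 micron filter, alongside unfiltered and buffer controls. Shortened life with the filtrate points to another virus, which RNA sequencing can identify. If only unfiltered material transmits it, culture for bacteria and look for spores.

To even out flora in future, give bleached embryos a defined mix of cultured Acetobacter and Lactobacillus. Retest aged flies from each cohort, since routine flipping can reinfect clean stocks. Bleach the w1118 too, as its short lifespan may never have been genetic. If it recovers, repeat any comparisons that used it as the control, because a sick control makes normal lines look long-lived.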